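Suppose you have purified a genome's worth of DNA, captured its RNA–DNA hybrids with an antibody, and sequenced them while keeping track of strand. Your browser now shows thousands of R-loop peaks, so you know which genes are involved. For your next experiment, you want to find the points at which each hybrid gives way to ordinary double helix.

Use mung bean nuclease before capture, at 5 U per 100 µl, overnight at 37 °C. The displaced strand is eaten away, the junctions are cut, and the hybrid largely survives. That survival matters, because your antibody needs something to bind. Restriction enzymes follow sequence and leave flanking DNA attached. And why not S1, another single-strand nuclease? It yields shifted boundaries and poorer strand-specific maps, and a brief digest is no assured cure. Other S1 conditions remain largely unexplored, so make any alternative prove itself on a junction whose position you already know.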